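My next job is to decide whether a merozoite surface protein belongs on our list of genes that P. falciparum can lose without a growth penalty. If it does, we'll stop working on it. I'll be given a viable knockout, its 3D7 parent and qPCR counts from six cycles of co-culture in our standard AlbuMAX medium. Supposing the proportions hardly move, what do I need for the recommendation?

These counts arise as two lines repeatedly invade and multiply in one shared medium, so their ratio records relative success in that medium. Viability tells me the parasite can manage without the protein there. "No growth penalty" claims more. A line missing an invasion ligand can look nearly neutral in AlbuMAX and lose badly in human serum. I don't know whether this surface protein is such a case, and I should find out before we abandon it.

I'll set up a fresh competition with 0.5% AlbuMAX II and 10% non-heat-inactivated O+ serum in parallel, sharing the same red cells. After growing each line separately in each medium for two cycles, I'll mix synchronized rings equally in duplicate. I'll sample at the start and on alternate cycles through cycle eight. Calibrated qPCR gives me the knockout share p, and the downward slope of ln[p/(1−p)] per cycle gives me the cost.

A penalty in either medium keeps the project open, and I'll verify any mismatch using different serum and a complemented line. If both estimates sit tightly around zero, I'll list the gene as dispensable for normal growth in the two media tested.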